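Can identical conditions make an unfair test? Fat cells adapted to 31°C reach higher maximal respiration than controls when both are measured at 31°C. At the customary 37°C, for unknown reasons, their advantage can disappear, and they seem to have gained no capacity.

Likewise, the yeast Candida albicans injures cultured cells by growing filaments. In serum-free DMEM, a medium chosen for the host cells, most vaginal isolates barely filament and look harmless. Both tests shortchange whichever candidate their conditions suit least.

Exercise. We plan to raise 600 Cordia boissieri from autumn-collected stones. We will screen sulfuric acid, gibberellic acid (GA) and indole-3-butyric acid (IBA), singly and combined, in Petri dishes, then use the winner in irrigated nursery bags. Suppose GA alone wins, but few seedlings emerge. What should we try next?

Solution. All candidates were ranked in one environment for use in another, so those needing other conditions were handicapped. The dish corresponds to 37°C or DMEM, and the combination to the underrated cells. Dishes probably hold GA against intact stones and encourage mold on IBA powder, whereas bags leach and dry. The best treatment may be among the rejects.

Dish rankings can reverse in soil, so retest before dropping any component. Give 95% sulfuric acid for 120 minutes, neutralize, wash and dry. Soak in 100 mg/L GA for 24 hours, dry, and apply 3% IBA powder. Compare this with untreated seed, each single treatment and acid plus GA in normally watered bags, using about 70 stones each and counting for at least two months.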